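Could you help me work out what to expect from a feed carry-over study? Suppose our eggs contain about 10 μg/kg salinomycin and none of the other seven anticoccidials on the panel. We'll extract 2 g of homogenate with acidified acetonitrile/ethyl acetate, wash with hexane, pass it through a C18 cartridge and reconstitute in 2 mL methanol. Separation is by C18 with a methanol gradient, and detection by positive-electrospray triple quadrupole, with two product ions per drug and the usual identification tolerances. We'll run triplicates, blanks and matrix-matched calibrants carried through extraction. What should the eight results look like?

With 2 g of egg ending up in 2 mL, 10 μg/kg corresponds to about 10 ng/mL before losses, which a triple quadrupole measures comfortably. Calibrants taken through the extraction compensate for recovery and ion suppression. An egg constituent or preparation contaminant could mimic a drug only by matching its retention time, both transitions and their ratio. That is very unlikely after this cleanup, and your blanks would reveal a shared background peak.

Expect salinomycin to be confirmed in all three replicates at about 10 μg/kg, with scatter of roughly 10 to 20%. The other seven drugs should be reported as not detected, below their respective detection limits.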